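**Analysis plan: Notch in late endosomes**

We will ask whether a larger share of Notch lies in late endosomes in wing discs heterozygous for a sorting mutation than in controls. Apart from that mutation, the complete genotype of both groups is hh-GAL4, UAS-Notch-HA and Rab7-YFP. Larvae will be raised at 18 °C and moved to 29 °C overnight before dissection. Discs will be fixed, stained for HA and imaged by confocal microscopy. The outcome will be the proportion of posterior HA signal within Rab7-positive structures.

The length of the warm period needs special attention when Gal80ts holds a Notch transgene off until the shift. In that arrangement, two hours of induction reveals new protein in the endoplasmic reticulum of isolated cells, and an overnight induction passes over that stage. These larvae carry no Gal80ts. GAL4 drives expression during growth at 18 °C as well, so warming does not mark the start of synthesis. We will keep the overnight schedule and measure the accumulated distribution in the usual way.

1. We will rear both genotypes at similar density, shift them together, and dissect wandering third-instar larvae. One disc per larva will enter the analysis.
2. We will fix and stain both groups in parallel with the same antibody mixture, and code the slides so that the analyst does not know the genotype.
3. We will collect stacks through the pouch epithelium with constant laser power, gain and section spacing, chosen to avoid saturation. Torn or folded discs will be excluded before decoding.
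4. We will outline the posterior pouch in each stack and subtract HA background estimated from the anterior compartment, where the driver is inactive.
5. We will segment Rab7-positive structures from the YFP channel alone, applying one thresholding rule to every image.
6. For each disc, we will divide the HA intensity inside that mask by the total HA intensity in the outlined region. We will also record the volume of the mask, to show whether the late endosomal compartment itself differs in size.
7. We will plot every disc and estimate the difference between genotypes with a 95% confidence interval, allowing for staining batch and treating the larva as the unit of replication.

A higher proportion in the mutant, with an interval that excludes zero difference, will be reported as a greater share of accumulated Notch in late endosomes.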